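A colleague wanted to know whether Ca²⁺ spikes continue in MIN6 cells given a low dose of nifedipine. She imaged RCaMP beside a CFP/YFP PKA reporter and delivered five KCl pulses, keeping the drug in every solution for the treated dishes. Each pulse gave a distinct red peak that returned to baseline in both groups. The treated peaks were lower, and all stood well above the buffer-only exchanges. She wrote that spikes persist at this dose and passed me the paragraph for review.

Her conclusion is sound. The reading that needs caution is a flat RCaMP trace under a drug that may weaken Ca²⁺ entry. Early RCaMPs are half occupied at around 1 μM Ca²⁺, so a small surviving spike may barely change their brightness. Settling that question takes a high-affinity indicator such as YC-Nano50, imaged with RCaMP in sister dishes lacking the CFP/YFP reporter.

Here, however, RCaMP resolved every pulse in the treated cells as well as the controls. There is no missing response for a more sensitive indicator to recover, so another transfection is unnecessary.

I reviewed the analysis in the ordinary way. She had subtracted background, divided each cell's red intensity by its baseline, and counted reversible rises that coincided with KCl and exceeded the buffer-only response. Nifedipine was present throughout, so the peaks could not be explained by washing it away.

I approved the paragraph as written. She can also describe the lower fluorescence peaks, although converting them into Ca²⁺ concentrations would require calibration.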